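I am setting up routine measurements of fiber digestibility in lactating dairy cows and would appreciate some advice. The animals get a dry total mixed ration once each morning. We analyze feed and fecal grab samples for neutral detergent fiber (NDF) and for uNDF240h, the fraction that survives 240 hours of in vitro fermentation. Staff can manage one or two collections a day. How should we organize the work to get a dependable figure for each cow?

Build the schedule around hours since feed delivery. Fecal uNDF240h cycles daily, tending to be lowest in the first four hours and near its peak at about twelve. Fecal NDF changes proportionally less, so early samples understate digestibility and twelve-hour samples overstate it. Sticking to a convenient hour makes that error consistent without removing it.

With one collection, go about eight hours after feeding. With two, go at twelve hours and again at the next delivery, then average them. Continue for three days and pool equal dry weights for each cow.

Using dry matter concentrations, NDF digestibility (%) equals 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)], where the marker is uNDF240h.

Support for these times is limited to hay-fed Holsteins in tie stalls. Test your schedule in several cows against composites collected every two to three hours through the day and night, and move it if the differences consistently point one way. With silage, bunk competition or early-lactation cows, map the daily curve first.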